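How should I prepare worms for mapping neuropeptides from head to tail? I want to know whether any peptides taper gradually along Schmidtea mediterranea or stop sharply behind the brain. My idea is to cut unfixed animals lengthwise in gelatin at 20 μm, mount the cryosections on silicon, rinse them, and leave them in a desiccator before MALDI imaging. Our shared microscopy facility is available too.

Use the facility's supercritical CO₂ dryer. Rinsed, unfixed planarian sections crack in desiccators and under nitrogen. Supercritical drying minimizes this, although the improvement has been seen rather than measured.

After your rinse, cover the sections with 10 ml of 100% isopropanol in the chamber. Fill with bone-dry liquid CO₂ (90 s slowly, 30 s normally) and purge for 4 min. Stay above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi, and vent. Then apply matrix and map your gradients.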